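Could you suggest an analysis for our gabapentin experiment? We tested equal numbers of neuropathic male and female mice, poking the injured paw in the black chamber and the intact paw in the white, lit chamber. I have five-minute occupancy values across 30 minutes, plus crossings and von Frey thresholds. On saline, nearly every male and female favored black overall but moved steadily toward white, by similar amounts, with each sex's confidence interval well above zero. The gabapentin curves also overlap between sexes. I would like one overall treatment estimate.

You can go ahead with a single estimate. Combining sexes misleads when the controls of one sex never develop avoidance, leaving the drug nothing to reduce in those animals. Your saline time courses show that both sexes learned, and to a similar degree, so that concern does not apply.

For each mouse, take the percentage of time in white during minutes 25 to 30 and subtract the percentage during minutes 0 to 5. Fit these differences with treatment and sex as predictors, and report gabapentin minus saline with a 95% confidence interval. A smaller rise on gabapentin indicates reduced avoidance. Support this with the usual repeated-measures mixed model of all six intervals, including treatment, sex, time and their interactions, and mark the sexes with different symbols in your figure.

Gabapentin can sedate, so look at the crossings, bearing in mind that mice spending less time in white may also cross less. Include the von Frey results too, since reduced sensitivity could account for reduced avoidance. Your protocol needs no change.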